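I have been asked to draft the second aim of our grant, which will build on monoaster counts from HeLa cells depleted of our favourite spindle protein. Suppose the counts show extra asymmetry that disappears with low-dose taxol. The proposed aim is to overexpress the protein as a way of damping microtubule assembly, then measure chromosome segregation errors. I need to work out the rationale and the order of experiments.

The whole aim assumes that this protein restrains assembly, and the counts cannot give me that. Depleting the assembly promoter DRG1 produces the same rescuable asymmetry in HeLa cells. I could end up proposing to damp assembly by adding more of something that drives it.

My preliminary-data paragraph will therefore claim only involvement in spindle dynamics, and the first experiments will establish direction. I will test purified protein for polymerisation at two tubulin levels, one where controls stay unassembled and one where they assemble, so that either effect can show. I will also compare pelleted polymer after chilling, with and without protein. In cells, I will follow prometaphase spindle volume during rewarming after an hour on ice, including time zero to see what survives.

Since results vary from lab to lab, I will also budget for side-by-side EB3 tracking in our depleted and control mitotic cells. Any mention of faster plus ends depends on seeing faster comets.

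I will make the overexpression work conditional on the biochemical and cellular assays both indicating an inhibitor.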